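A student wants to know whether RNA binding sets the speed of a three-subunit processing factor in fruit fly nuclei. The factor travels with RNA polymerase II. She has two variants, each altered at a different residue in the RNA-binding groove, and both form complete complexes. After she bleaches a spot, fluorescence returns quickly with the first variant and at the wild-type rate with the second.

Does the first variant show that RNA binding slows the factor?

No. An intact complex may have lost contact with the slow polymerase, which would also hasten recovery.

Does the second show that RNA binding is irrelevant?

No. It may still bind RNA, so she must test binding and RNA-dependent function in her own construct.

Which variant should she trust?

She should trust one that has lost RNA binding but retains polymerase. To check retention, she purifies each complex and compares endogenous polymerase per recovered complex with wild type across replicates.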